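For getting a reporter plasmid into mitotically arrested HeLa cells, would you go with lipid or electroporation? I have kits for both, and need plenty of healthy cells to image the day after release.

I'd use lipid, but transfect before the arrest. HeLa cells take it up well while cycling, whereas arrested cells detach during medium changes and often survive electroporation poorly.

1. Seed so that they're 60 to 70% confluent at transfection.
2. Use about 1 µg of plasmid per 35 mm dish, with lipid at the kit's recommended ratio. Change the medium after 4 to 6 hours.
3. Let them recover for several hours, then add nocodazole at 50 to 100 ng/mL for about 12 hours. Longer arrests cost you healthy cells.
4. Shake off the mitotic cells, wash three times in warm medium, and replate on coated imaging dishes.
5. Image the next day, roughly 48 hours after transfection, when expression is usually strong.

Start with two or three times the cells you think you need, since shake-off recovers only part of the culture. An untransfected, arrested dish will show whether any odd nuclei come from the drug. If you see many, use a thymidine block and release, followed by just 4 hours of nocodazole.

If the reporter mustn't be expressed before release, add lipid once the cells reattach, about 3 to 4 hours later. I'd choose electroporation only if the DNA must enter during mitosis itself. In that case, first test your usual voltage and two lower ones on arrested cells.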